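When you damage part of a system, the pieces left behind can suppress an activity that would survive a larger loss.

Take an enhancer, a stretch of DNA that controls a gene. Mutate one factor's binding sites and expression vanishes, so you call that factor an activator. But mutate a second factor's sites too, and expression can return. The first was holding off a repressor.

Or shorten a protein step by step. Several cuts into one region may all kill its function, while removing the entire region brings some back, possibly because the remnant was hampering its neighbours. Both times, only the bolder experiment tells you what was dispensable.

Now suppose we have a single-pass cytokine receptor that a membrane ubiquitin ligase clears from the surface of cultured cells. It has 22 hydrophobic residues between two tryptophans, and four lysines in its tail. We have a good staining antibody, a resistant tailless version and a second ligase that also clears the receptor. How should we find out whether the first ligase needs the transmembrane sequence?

You are being asked to prove necessity by breaking something, and a small break can create an obstacle. A point mutant here is your singly mutated enhancer, or your half-deleted region, in logic if not in mechanism. Even leucine to valine can confer resistance alone and be harmless in an all-valine helix. Collect such hits and you could invent a whole motif.

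Resistant point mutants cannot establish a requirement, so change the entire segment first. You can't delete a membrane anchor, so put in 22 valines, keeping the tryptophans, both juxtamembrane regions and all four lysines. Confirm comparable surface expression, and measure clearance beside the wild-type and tailless receptors. If clearance survives, the replaced side chains are dispensable, and polyleucine can test any native valines. If it fails while the second ligase still works, you have grounds to claim a sequence requirement.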